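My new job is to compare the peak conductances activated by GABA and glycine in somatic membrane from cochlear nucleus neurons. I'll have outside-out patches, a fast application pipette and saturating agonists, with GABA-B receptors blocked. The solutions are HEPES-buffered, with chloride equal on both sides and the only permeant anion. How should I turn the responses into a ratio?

The simple route tests both receptors at one voltage, and a common setting can shortchange a candidate whose range differs from its rival's. In whole cells, these two currents can reverse 10–15 mV apart and up to about 30 mV negative to prediction, so one may nearly disappear. That finding is unexplained and varies by lab, which is why I'd check both current-voltage curves and compare slopes in a whole-cell job.

But the distortion requires different driving forces. An excised patch has no dendrites or private chloride pools, and my solutions offer no second permeant anion. Both currents must reverse at chloride equilibrium, 0 mV.

So I'll hold at −60 mV, alternate the agonists with time for recovery, and divide the mean GABA peak by the mean glycine peak for each patch.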